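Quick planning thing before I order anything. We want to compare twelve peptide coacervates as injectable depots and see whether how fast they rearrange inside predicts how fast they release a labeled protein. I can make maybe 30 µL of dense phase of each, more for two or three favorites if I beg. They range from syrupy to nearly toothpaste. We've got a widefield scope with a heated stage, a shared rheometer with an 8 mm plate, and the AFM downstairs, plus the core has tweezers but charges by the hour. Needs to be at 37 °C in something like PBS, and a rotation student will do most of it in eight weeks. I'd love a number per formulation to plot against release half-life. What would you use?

I'd use the rheometer, with zero-shear viscosity as the number for all twelve. It covers syrup to paste and is easy to teach. An 8 mm plate at a 0.4 mm gap takes about 20 µL, so order positive-displacement tips and practice on a viscosity standard.

Equilibrate each coacervate in PBS at 37 °C first, since salt can soften or dissolve it, and seal the edge with light mineral oil. On one loading, find the linear strain range, sweep 0.1 to 100 rad/s, then run low-stress creep and recovery. Creep gives viscosity, and recoverable compliance times viscosity gives a mean relaxation time wherever recoil is measurable. Runny samples may show none, and pastes that never flow steadily should be plotted as lower bounds. Use the extra material for independent repeats of your favorites.

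For a rearrangement time, fit G′ and G″ together to two Maxwell modes, or one if that suffices, and take the slower time wherever its inverse lies within the sweep. Avoid ranking by their crossover, which can follow different modes in different formulations. Gel-like pastes may have no single time.

If the thinnest fall below the torque limit, track 0.5 to 1 µm PEG-coated beads on the widefield, using a few microliters and one overlapping formulation as a check. I'd skip the AFM and tweezers, which cost too much training or money for this screen.

Start release assays early, with about 5 µL in identical geometry, and plot half-life against viscosity, and the slower time where resolved, on log axes. Record protein partitioning and depot erosion too, because either can control release regardless of rearrangement.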